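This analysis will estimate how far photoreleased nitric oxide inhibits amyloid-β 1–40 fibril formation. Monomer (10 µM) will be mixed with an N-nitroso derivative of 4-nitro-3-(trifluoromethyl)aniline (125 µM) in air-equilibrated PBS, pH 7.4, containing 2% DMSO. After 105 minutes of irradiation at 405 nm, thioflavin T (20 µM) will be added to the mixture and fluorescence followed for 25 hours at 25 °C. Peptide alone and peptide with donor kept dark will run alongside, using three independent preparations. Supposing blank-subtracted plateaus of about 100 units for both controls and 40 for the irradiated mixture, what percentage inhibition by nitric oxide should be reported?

The plateau falls by 60%, but assigning that to nitric oxide requires that irradiation change nothing else of consequence. Each donor molecule that releases nitric oxide also leaves an aromatic product, mainly the parent nitroaniline. Extensive photolysis would put this at roughly tenfold excess over peptide for all 25 hours, whereas nitric oxide is largely oxidised within minutes in aerated buffer. The aniline could interfere with assembly, and it absorbs blue light, so it could also dim thioflavin T fluorescence without changing fibril mass. Neither control contains it, and blank subtraction corrects neither effect.

We will therefore add peptide to donor that has been photolysed beforehand and allowed to lose its nitric oxide, and also test the authentic aniline and irradiated peptide alone. Adding spent donor to finished fibrils will reveal optical interference, and sedimentation will check fibril mass.

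No percentage inhibition by nitric oxide can be reported from the present design. It supports only a 60% lower thioflavin T plateau after irradiation with the donor.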